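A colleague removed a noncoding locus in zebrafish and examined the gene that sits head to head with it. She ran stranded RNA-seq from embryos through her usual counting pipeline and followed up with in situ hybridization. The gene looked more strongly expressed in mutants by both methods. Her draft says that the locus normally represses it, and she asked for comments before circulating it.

Counts and in situ staining both arise from any RNA carrying the gene's sequence, whichever promoter made it. Their agreement therefore cannot establish that the gene's promoter became more active. An unannotated antisense RNA that used to end within the deleted segment could now continue into this divergent gene and produce both signals.

The draft chiefly needs a plot of uniquely mapped coverage through both flanking genes, separated by strand and genotype, with the axis low enough to reveal intergenic reads. Mark where wild-type transcripts really start and stop. For each one that keeps its promoter but loses its end, check whether mutant coverage returns to background before the neighbor. If it persists, assemble the mutant reads de novo and confirm by strand-specific RT-PCR that one RNA crosses the junction and enters the gene.

With such an RNA, she should write that this allele raises the signal and that the normal function is unresolved. Without one, given adequate depth, readthrough is unlikely. How often deletions do this is unknown, so her own alignments must decide.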